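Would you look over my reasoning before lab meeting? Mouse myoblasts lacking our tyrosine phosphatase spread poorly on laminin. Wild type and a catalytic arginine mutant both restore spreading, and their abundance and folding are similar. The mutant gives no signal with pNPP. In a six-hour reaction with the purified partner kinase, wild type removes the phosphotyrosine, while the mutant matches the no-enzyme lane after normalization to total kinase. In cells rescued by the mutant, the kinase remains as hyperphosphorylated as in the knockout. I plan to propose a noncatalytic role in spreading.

Dismissing this rescue as leftover enzyme activity would misread your data. That concern applies when inactivity rests only on pNPP or peptides, which can miss activity toward the real protein substrate. Your mutant left the partner kinase untouched for six hours, and the cells spread while that kinase stayed hyperphosphorylated. The usual reading therefore holds. Present the spreading measurements beside the kinase blots and expression controls, and state that they support a noncatalytic role. You can go ahead with the mutant you have.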